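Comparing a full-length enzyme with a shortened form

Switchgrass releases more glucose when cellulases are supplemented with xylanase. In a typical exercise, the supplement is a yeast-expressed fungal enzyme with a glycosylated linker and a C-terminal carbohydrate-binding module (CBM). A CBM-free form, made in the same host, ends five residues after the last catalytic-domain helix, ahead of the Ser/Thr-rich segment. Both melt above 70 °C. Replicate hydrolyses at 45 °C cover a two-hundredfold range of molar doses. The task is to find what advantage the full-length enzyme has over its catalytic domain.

The standard approach compares an enzyme with its CBM deletion, and its weakness is that the deletion often keeps a glycosylated linker. That remnant can depress performance on biomass and so overstate the module's benefit. The effect has not appeared consistently across laboratories. Wherever such a remnant exists, check it against a construct that lacks it.

In this exercise, the shortened protein stops before the Ser/Thr-rich segment, so there is no leftover linker to cause trouble. Its last helix is complete, and it melts well above the hydrolysis temperature. The two proteins in hand therefore answer the question.

Proceed with the ordinary comparison. Plot glucose at a fixed time against molar dose, choose a yield that both curves reach while still rising, and interpolate the dose each protein requires. Divide the shortened form's dose by the full-length dose. Repeat at several yields, using the replicates to estimate uncertainty. Report the result as the benefit of the CBM together with its linker, on this switchgrass and at this solids loading.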